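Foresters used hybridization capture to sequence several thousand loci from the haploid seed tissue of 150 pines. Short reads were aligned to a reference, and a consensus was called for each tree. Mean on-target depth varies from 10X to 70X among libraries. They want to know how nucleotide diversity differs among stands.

The usual practice keeps positions called in every tree, which selects against variation. Divergent fragments are recovered less readily, so variable positions have a call probability v below that of conserved positions, c. Assuming independent failures across n trees, their relative retention is (v/c)ⁿ, which collapses as n grows.

Two remedies follow. Using each pair's shared calls holds n at two. Greater depth brings v nearer c and reduces false reference calls, so plot reference distance against on-target depth and analyze trees past the bend. Shallower trees are comparable only at matching depth.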